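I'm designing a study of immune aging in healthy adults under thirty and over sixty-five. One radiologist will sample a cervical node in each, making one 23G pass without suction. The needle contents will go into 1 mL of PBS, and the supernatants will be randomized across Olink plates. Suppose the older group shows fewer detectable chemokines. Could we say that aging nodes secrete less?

Consider what you know about the amount of specimen in each tube: it is very small, and nobody measures it. When such a specimen is made up to a standard volume, collecting less looks just like a source that contains less. If the groups differ in how readily they yield material, adding participants won't remove the bias.

Your flush thins the node fluid by around a hundredfold. Should older nodes give up less fluid, their chemokines would slip under the detection limit, and you would credit aging with a decline caused by sampling.

First passes appear particularly prone to low, uneven recovery. Go into the same node again with a fresh needle, and assay the first 1 mL flush of that second pass, unpooled. It tends to be richer and more consistent, possibly because the earlier puncture releases fluid. Support comes from very few donors, so compare both passes in a pilot covering both ages.

Keep reddish samples, and prepare controls by filling identical needles with finger-prick blood and flushing with 1 mL of PBS. Apply one detection rule to count the proteins present only in the aspirates. If an age gap persists in second passes, report a difference in aspirate content, since proteins can also arrive in lymph or leak from damaged cells.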